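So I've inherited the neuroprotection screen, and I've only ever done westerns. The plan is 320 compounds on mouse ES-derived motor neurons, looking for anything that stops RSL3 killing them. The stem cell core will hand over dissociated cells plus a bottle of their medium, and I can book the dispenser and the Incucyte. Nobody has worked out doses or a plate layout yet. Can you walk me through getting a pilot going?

First establish an RSL3 dose that kills. The core's medium probably contains B27 antioxidants and β-mercaptoethanol (BME), either of which can block killing, so request the recipe and a version with antioxidant-free B27 and no BME. BME's effect varies between cultures, so also test that version with BME added back.

1. Dispense about 15,000 cells per well into polyornithine/laminin-coated 96-well plates, with PBS in the edge wells. Allow two days' recovery.
2. Wash gently into each medium and test ten threefold RSL3 dilutions from 10 µM, prepared in that medium, in triplicate, with and without 1 µM ferrostatin-1. Include matched DMSO controls to check that neurons tolerate each medium.
3. Add Cytotox Green and image every three hours for 48 hours.
4. Using BME-free medium if tolerated, choose the lowest dose giving about 80% death with full rescue, then confirm Z′ near 0.5 or better on a control plate.
5. Screen at 10 µM, added an hour before RSL3. Seven plates, each holding 48 compounds and 12 controls (DMSO, RSL3, rescue), cover one replicate.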